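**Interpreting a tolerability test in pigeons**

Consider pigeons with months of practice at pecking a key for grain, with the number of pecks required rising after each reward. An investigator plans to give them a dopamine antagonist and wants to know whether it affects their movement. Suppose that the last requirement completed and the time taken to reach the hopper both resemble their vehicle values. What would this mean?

Measure general activity during the task before interpreting it. In well-trained male mice on touchscreens, sulpiride under some conditions reduces activity without detectably changing breakpoint or latencies, and this is a risk to check in pigeons.

Count beam breaks or video-scored crossings per minute. For each bird, calculate 100 × (drug − vehicle) / vehicle for activity and each task measure, and compare the changes with confidence intervals. If activity alone falls, report reduced activity with no detected change in performance at that dose and delay.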